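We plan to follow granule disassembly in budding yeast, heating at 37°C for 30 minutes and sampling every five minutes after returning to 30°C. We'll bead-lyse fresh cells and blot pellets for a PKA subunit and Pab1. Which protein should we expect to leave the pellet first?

Your readout requires binding to outlast a separation, during which weak partners tend to depart before strong ones. Electron microscopy can similarly miss antibody fragments that bind a vaccine antigen weakly, possibly because they drop off during purification.

Your subunit may therefore seem to leave first, or never to arrive, even while its foci persist.

Proteins in mild-heat foci can be lost from native pellets that retain Pab1, probably through lability, so you could be ranking stability in lysate. Crosslinking can recover them, although evidence is limited. Split each sample, including an unstressed one, and give half 1% formaldehyde for an hour on ice, then 0.1 M glycine, before lysis. Check that Pyk1 stays soluble, and infer an order only where enrichment over the fixed unstressed control agrees with counts of foci.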